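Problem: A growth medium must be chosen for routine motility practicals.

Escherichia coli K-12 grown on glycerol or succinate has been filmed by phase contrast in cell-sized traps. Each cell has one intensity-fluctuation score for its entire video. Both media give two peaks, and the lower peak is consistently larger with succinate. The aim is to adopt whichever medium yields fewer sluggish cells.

Cause: Tightly trapped swimmers can alternate between active and slow spells, so low scores include capable cells caught resting. The media might differ only in spell length.

Remedy: Before choosing, compute SD(window)/SD(empty trap) over sliding 5-second windows. If the pooled values show two modes, set a threshold between them and find each cell's share of windows below it. Rank media by the fraction of cells that stay slow, trying 90% of windows as a provisional cutoff. Use equal recording lengths, extending them if that fraction keeps falling. Report time spent slow separately, and confirm free swimming by unconfined tracking.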